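A neuroscientist would naturally assume that mice lacking a light-sensitive protein are indifferent to light delivered through a brain implant. Yet illumination during a maze's delay and test periods can erase their preference for an unfamiliar arm, perhaps by distracting them. No preference remains against which to detect a deficit.

A cell biologist may place similar trust in a fluorescent tag when measuring a protein's toxicity. But cells with poor protein quality control can die from expressing the tag alone, and dividing by that control makes them look robust. In both cases, the comparator has already travelled in the direction expected of the treatment.

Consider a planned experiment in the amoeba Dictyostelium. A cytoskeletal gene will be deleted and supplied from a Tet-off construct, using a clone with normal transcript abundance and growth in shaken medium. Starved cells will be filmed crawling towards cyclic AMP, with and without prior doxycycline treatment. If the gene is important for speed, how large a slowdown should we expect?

The untreated amoebae carry their own intervention, as the illuminated mice and tagged cells do: the gene has lost its native regulation. Should that slow them, the drug's effect will look modest. If, for illustration, untreated cells moved at half of wild-type speed and repressed cells at 40%, a 60% defect would appear as 20%.

The analogy cannot tell us whether this clone is impaired. However, a strain dependent on a substitute promoter can be a partial mutant while passing both transcript and growth checks. Film the wild-type parent and a native-promoter add-back beside it, each with and without drug. Check whether any untreated slowness is rescued, then report untreated over wild type, repressed over untreated, and their product, the total effect.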